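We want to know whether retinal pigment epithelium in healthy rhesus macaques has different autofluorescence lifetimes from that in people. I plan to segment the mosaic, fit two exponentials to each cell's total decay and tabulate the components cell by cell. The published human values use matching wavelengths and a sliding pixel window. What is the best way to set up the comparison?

Ask the authors for their raw decays first. In healthy human epithelium, fitting whole cells gives consistently longer mean lifetimes than fitting windows, perhaps because the slow tail is better sampled. Both can fit well, so you could report a species difference that came from processing.

Outcomes vary from lab to lab, and photon count and fitting algorithm can alter the gap. Measure it by analyzing a few macaque recordings each way, and compare forward with backward scans for repeatability.

Then try reprocessing both species at similar counts. Sum each complete cell's histograms without its one-pixel rim, and fit two exponentials by maximum likelihood wherever you have 300 photons or more.

Individual human cells' components repeat poorly, so tabulate image averages unless your scans show otherwise. Compare cells by phasors, which repeat very well in human tissue. These are each decay's cosine and sine sums at the laser repetition frequency, divided by total counts and corrected for instrument response.

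If the raw human data are unavailable, fit your macaques with the published window and algorithm, at comparable counts, and base the species comparison on that.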